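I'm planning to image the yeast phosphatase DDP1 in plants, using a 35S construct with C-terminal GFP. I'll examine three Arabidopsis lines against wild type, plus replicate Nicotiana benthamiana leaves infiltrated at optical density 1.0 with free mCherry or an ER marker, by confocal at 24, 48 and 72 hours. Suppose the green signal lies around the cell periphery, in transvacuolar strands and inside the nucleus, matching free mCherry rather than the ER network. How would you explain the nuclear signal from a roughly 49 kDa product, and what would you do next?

I'd put the nuclear signal down to passive diffusion of a soluble protein, and my next step would be an anti-GFP immunoblot to confirm that the fusion is intact.

Nuclear pores have no sharp cutoff. Entry slows at roughly 40 to 60 kDa, but a 49 kDa fusion of two small domains has ample time to get in over a day or more, so it needs no import signal. The peripheral rim and strands are what cytosol looks like when a large vacuole fills the cell, and the match to free mCherry agrees with that.

Could GFP at the C-terminus be hiding an address? That would require something like a terminal peroxisomal tripeptide, a prenylation motif or a tail anchor. DDP1 is a small, soluble Nudix hydrolase with no recognised signal of that kind, and it works in the cytoplasm and nucleus of yeast. Masking an ER retention signal would send a protein onward through the secretory pathway, which wouldn't give this pattern either. So I see no reason to reclone it with the tag at the other end.

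For the blot, I'd run the three Arabidopsis lines, wild type and infiltrated leaves, because free GFP gives the same image. A dominant band near 49 kDa, with little at 27 kDa, would let you report DDP1-GFP as cytosolic and nuclear.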